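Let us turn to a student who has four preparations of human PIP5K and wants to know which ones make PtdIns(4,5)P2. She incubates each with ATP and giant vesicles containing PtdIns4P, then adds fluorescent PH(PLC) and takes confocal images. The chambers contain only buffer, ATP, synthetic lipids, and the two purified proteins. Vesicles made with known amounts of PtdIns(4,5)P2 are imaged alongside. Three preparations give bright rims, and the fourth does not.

Can she believe those rims, and the missing one? Recall when this sensor lets us down. In Arabidopsis roots expressing an induced human kinase, it can stay cytosolic despite a massive rise in the lipid, and lines must then be sorted by direct lipid measurement. The suspected causes are competition from the cell's own proteins and rapid turnover, although neither is established.

Now look at what is in her chamber. She has synthetic membranes and purified components. There is no cellular pool of competing proteins, and there is no phosphatase or phospholipase to remove the product. Her standards also show how the probe responds on these same membranes.

She can therefore proceed in the ordinary way. She measures rim intensity, subtracts the signal from vesicles incubated without kinase, and compares the result with the standards at identical settings, staying below saturation. If replicates agree, three preparations are active, and the fourth makes no detectable product under these conditions. She has no need to radiolabel anything before choosing one.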